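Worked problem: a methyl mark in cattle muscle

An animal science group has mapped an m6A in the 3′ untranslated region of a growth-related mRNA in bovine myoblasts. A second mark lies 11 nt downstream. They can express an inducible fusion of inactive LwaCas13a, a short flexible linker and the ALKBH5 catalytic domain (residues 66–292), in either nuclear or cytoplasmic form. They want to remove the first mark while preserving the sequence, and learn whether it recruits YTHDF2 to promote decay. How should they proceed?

Success depends chiefly on placing the guide over the methylated base. ALKBH5's preference for single-stranded RNA suggests binding alongside it, yet this fusion may do nothing from even a few nucleotides away. The long reach reported for full-length ALKBH5 on dCas13b belongs to that construct. How the isolated domain reaches a covered base is unknown.

First, number the target adenosine 0 and select a unique 28-nt window containing it. The spacer is the window's reverse complement. Positions −14 to +13 are a reasonable default, although no optimum is established.

Second, compare two or three overlapping windows and retain the most effective. Include a flanking guide as a likely negative control. The narrow range rests on little direct evidence, and this checks it locally.

Third, choose the cytoplasmic editor. Either form can demethylate, but nuclear editing may leave abundance unchanged, making it a poor test of YTHDF2-mediated decay.

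Fourth, induce expression for about 24 hours and perform SELECT, an elongation and ligation qPCR assay. Calculate ΔCt as the target Ct minus the Ct at an unmethylated position on the same transcript. Then ΔΔCt is induced ΔCt minus uninduced ΔCt, and relative product is 2^(−ΔΔCt). More product means less methylation. Expect partial removal. MeRIP would pool the two marks and could understate editing. Assay the downstream mark separately, since it cannot be assumed to be spared.

Fifth, run a non-targeting control, and pair the chosen guide with the inactive H204A fusion. A guide covering the site can itself obstruct YTHDF2. In RNA immunoprecipitation, therefore, attribute a loss of input-normalised signal to demethylation only where it exceeds the loss with H204A.

If the Cas13, linker or enzyme is ever changed, establish the working window again by tiling overlapping and flanking guides.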